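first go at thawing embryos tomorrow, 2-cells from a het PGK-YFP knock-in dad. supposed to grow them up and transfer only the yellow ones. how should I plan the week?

Plan to sort and transfer blastocysts two days after thawing, which means mating recipients to vasectomised males tonight. Mate a second batch tomorrow night, because paternal PGK-YFP can stay dim until the embryo strongly transcribes the host gene. Look up that stage today as a rough guide to when yellow will appear.

Equilibrate KSOM drops under oil overnight at 37°C and 5% CO2. Tomorrow, check plugs and thaw using the protocol matching the freezing method, practising on spares first.

Expect eight-cells or morulae the next day and blastocysts the day after. Image briefly beside wild types, expecting about half to turn yellow. Transfer 6 to 8 per uterine horn into 2.5 dpc recipients.

If well under half are yellow, give dark embryos another night and use the second batch of recipients. If the signal is still unclear, transfer unsorted and genotype the pups.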